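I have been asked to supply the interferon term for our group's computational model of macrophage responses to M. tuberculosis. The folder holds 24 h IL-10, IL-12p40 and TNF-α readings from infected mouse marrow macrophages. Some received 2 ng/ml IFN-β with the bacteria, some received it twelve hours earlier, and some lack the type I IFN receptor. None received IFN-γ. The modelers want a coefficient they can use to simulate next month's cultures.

The usual move would be to rank everything by interferon exposure and fit one chain in which IFN-β raises IL-10 and IL-10 lowers IL-12. That would average opposing effects and could give me a coefficient near zero. Addition at infection cuts p40 by roughly two thirds and lowers TNF-α, while an 8–12 h lead raises both despite the extra IL-10.

So I need a coefficient for each schedule. Within each experiment, I'll divide treated concentrations by their matched infection-only values, then summarize independent experiments with the same lead and washout. I'll confirm that simultaneous addition suppressed p40 in any run where pretreatment raised it.

The knockouts get their own term. I expect less p40, TNF-α and IL-10 from them, so they cannot serve as the zero point on a suppression curve.

Two lead times won't locate the crossover, and the reversal rests on little evidence. I'll request additions at 12, 8, 4, 2 and 0 h before a common infection. I'll also label the output as p40 in culture, so nobody reads it as bioactive IL-12p70.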